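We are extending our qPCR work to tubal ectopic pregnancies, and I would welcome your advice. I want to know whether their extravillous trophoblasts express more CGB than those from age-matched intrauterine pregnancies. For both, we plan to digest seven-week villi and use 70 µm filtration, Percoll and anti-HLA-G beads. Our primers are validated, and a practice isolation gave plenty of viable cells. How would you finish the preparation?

A quick measurement could credit extravillous trophoblasts with CGB transcripts that came from syncytiotrophoblast. That layer breaks into weakly HLA-G-positive, multinucleated fragments, which can reach the bead eluate despite filtration and Percoll. They are so rich in CGB that unequal carryover could create your entire group difference.

Chill each eluate and put a Hoechst-stained portion under the microscope. Classify and measure several hundred objects, distinguishing small cells with one nucleus from larger masses with many. Disperse the remaining suspension in a dish and draw off the masses with a micropipette, saving them separately. Aim to find none in a fresh count of 600 objects, which indicates less than about 0.5%. Only then should you wash the cells in cold PBS and lyse them.

Run the saved fragments alongside your samples, expecting much higher CGB in the fragments. Because even rare leftovers matter for this gene, confirm any difference by staining individual cells for HLA-G and hCGβ. This cleanup is not established for ectopic tissue, so record counts before and after it in both groups.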